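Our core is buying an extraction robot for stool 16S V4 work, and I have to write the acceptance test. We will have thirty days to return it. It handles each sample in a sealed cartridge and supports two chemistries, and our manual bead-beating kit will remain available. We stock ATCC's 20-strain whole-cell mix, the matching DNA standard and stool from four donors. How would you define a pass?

Best answer: With robots people generally fear splashing between wells, but sealed cartridges largely take care of that.

I would think harder about having only one material of stated composition that goes through the whole process. Any gap between a measurement and a label contains both the method's error and whatever is peculiar to that material. With a single material you can't separate them, and the method tends to get the blame.

Here the blame would fall on the robot. ATCC's whole-cell mix can return over 30% Bacillus where about 6% is expected, even with methods that do well on other material, and the remaining shares shrink accordingly. Nobody knows why, and the evidence is too thin to say that every lot does it. Still, a pass defined by that label could have you returning a good instrument. The DNA standard won't settle the matter, since it skips extraction.

Base the test on two independent whole-cell mocks. Buy a second, such as Zymo's eight-bacterium mix, and extract both at least in duplicate with each robot chemistry and the manual kit, alongside blanks and split stools. Compare genus shares with expectations adjusted for 16S copy number. Write into the test beforehand that a mock severely distorted in the same way by all three methods, while the other is recovered, will be reported but not scored. Then pass the robot if it comes within roughly threefold on the interpretable mock, has acceptable blanks, and differs from the manual kit far less than your donors differ from one another.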